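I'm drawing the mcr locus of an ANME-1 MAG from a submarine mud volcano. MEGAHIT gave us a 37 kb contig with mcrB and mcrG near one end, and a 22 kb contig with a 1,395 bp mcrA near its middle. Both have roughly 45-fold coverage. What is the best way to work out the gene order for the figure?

Most people would try joining the contigs into one operon, but your mcrA sits mid-contig, so no boundary shortened it. It may be a second, truncated copy. Check whether XerC/XerD-type integrases flank it. Then run blastx on the raw sequence beyond mcrG against full-length ANME-1 McrA, because gene callers can skip a terminal remnant. If both checks are positive, draw a probable mcrBGA interrupted by assembly and a separate short mcrA. That model rests on MAG evidence alone, and long reads or PCR can test it in your sample.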